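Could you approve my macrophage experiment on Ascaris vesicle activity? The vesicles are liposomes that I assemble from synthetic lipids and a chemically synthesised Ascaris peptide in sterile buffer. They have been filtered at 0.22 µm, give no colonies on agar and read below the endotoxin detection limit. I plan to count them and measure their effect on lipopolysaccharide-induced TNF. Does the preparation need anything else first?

Go ahead with the counts and the TNF assay as planned. Plating and endotoxin testing fall short when vesicles come from cultured gut worms, which can shed mycoplasma that escapes both checks and follows vesicles through purification. Those cultures call for ciprofloxacin and daily mycoplasma testing. Your particles are assembled from synthetic ingredients, so there is no worm or culture to supply the organism, and an antibiotic would only add a variable. Include empty liposomes, free peptide and buffer as controls, each with and without lipopolysaccharide, and check macrophage viability as usual.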